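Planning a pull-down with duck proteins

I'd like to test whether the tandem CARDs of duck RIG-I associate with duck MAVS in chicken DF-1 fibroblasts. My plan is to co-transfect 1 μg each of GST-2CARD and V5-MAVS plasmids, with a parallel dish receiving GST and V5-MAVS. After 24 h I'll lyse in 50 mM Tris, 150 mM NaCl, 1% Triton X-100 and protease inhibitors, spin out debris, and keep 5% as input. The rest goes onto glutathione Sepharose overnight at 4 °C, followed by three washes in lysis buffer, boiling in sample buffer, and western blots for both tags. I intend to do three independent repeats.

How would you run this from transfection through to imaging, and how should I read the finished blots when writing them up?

One consideration is that activated MAVS forms large assemblies, which could pellet with debris or settle with the beads. Triton normally recovers enough overexpressed MAVS for a pull-down, so substantial loss is unlikely, and saving the pellet allows a check. Nonspecific carryover is tested by the GST dish, provided its MAVS input is comparable.

Endogenous chicken proteins could also bridge the partners. Direct CARD–CARD binding is plausible, but bridging would still count as association, so this limits only the wording.

The plan can run as written. Transfect at roughly 70–80% confluence, rinse with cold PBS at 24 h, and lyse on ice for 20–30 minutes. Clear at about 12,000 g for 10 minutes, reserve 5%, and rotate the remainder overnight with about 25 μl of equilibrated beads. Wash three times, boil in reducing sample buffer, and run inputs beside eluates on duplicate 10% or gradient gels. Transfer, block, probe for V5 and GST, and image below saturation. GST should appear near 26 kDa and GST-2CARD near 50 kDa, possibly with higher ubiquitinated forms.

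The expected result is MAVS in both inputs, both baits on the beads, and clear MAVS enrichment with GST-2CARD. Report that as association of duck RIG-I CARDs with duck MAVS when co-expressed in DF-1 cells, without claiming direct binding. Similar MAVS in both eluates indicates background, while its absence is informative only if MAVS input and bait recovery are good.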